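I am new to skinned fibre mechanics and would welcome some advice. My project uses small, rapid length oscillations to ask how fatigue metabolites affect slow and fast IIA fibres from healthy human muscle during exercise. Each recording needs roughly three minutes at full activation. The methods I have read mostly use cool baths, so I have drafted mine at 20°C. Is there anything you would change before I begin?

Run the measurements at 37°C, with only a small allowance for lost fibres. Cool baths are popular partly because fast fibres are thought to deteriorate when warm, but that seems to depend on how they are held and moved. Cooling could also mislead you, since phosphate and acid together can shift IIA kinetics in opposite directions at cool and body temperatures.

Fix each end with glutaraldehyde and put fresh T-clips on the fixed parts. Include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol in your solutions. Give one maximal contraction at 15°C, relax, and restore sarcomere length to 2.65 µm. Warm over 1–2 minutes, rezero force, pass through low-EGTA pre-activating solution and activate. Limit oscillations to 0.05% of fibre length.

Discard fibres that fit poorly or lose over 10% of their tension. That should be about 5% of either type, so dividing your target by 0.88 gives a reasonable margin. This expectation rests on one laboratory's experience with older adults, so check it against your first batches, and do not extend it to shortening tests or longer contractions.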